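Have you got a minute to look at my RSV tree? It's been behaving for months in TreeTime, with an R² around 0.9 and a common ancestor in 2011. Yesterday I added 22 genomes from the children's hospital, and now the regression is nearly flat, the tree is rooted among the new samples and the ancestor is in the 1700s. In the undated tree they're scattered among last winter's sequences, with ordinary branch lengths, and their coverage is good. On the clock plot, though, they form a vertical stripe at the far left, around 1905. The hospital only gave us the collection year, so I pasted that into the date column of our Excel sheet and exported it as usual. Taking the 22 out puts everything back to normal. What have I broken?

Almost certainly, Excel has turned your years into dates in 1905. It stores dates as days counted from the start of 1900, so a year such as 2024, pasted into a date-formatted cell, becomes a day in July 1905. TreeTime then sees modern genomes sampled over a century ago, which flattens the regression and drags the root towards them. Open the exported file in a text editor and look at those 22 rows to confirm it.

Format those cells as Text and re-enter the years, since changing the format alone can be unreliable. Use TreeTime's notation for incomplete dates, such as 2024-XX-XX with the appropriate year, so it estimates each date within that year. If the hospital can confirm the season, a decimal range such as [2024.0:2024.25] is tighter. Don't substitute 1 January or midyear, as either adds false precision for a winter virus.

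Export again, check that the other dates survived, and rerun from the undated tree with rerooting on. You should be back near an R² of 0.9 and an ancestor around 2011, with all 22 included. It's also worth having your script reject any date earlier than your oldest real sample, so the next batch can't do this silently.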